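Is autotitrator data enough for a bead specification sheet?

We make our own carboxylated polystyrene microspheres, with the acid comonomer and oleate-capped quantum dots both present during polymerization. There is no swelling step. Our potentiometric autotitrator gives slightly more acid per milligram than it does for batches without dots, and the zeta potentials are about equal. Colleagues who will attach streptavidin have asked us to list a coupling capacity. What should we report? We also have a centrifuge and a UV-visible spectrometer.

Best answer: List the titration as total acid, and determine coupling capacity separately on the dot-containing product. A pH electrode, like a conductivity probe, detects groups that exchange protons, whether or not an amine can reach them.

Adding dots during polymerization does not guarantee burial. They can still occupy the surface, where they are thought to tie up carboxyls while their oleate contributes titratable groups. Capacity can fall with no change in zeta potential. As a first guess, your route might retain two-thirds of dot-free capacity, whereas swelling can leave one-third. The evidence for those fractions is narrow, so get your own value as follows.

1. Take several samples of about 5 mg from both the fluorescent and dot-free batches. Reserve some for controls lacking EDC, which show noncovalent sticking.
2. Give the others an hour with excess EDC and sulfo-NHS in pH 5 MES.
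3. Exchange all samples into pH 8 phosphate and leave them overnight with N-APPA, which couples through its amine and carries a cleavable pyridyl disulfide. Check that adding more does not raise the result.
4. Rinse out all uncoupled reporter, then treat with roughly 4 mM TCEP for 45 minutes to liberate 2-thiopyridone.
5. Centrifuge, save the liquid, and combine it with two further washes. Measure this at 343 nm, free of scattering by the polymer and absorption by the dots.
6. Work out 10⁶AV/(8,000lm) to obtain nmol/mg, where A is absorbance minus the blank, V is the combined volume in mL, l is the light path in cm, and m is the sample mass in mg.

Put that value and its spread on the sheet as small-amine capacity. Tell your colleagues that it is only an upper bound for streptavidin, whose dose they should optimize themselves. If you can get electron micrographs, use them to check where your synthesis leaves the dots.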